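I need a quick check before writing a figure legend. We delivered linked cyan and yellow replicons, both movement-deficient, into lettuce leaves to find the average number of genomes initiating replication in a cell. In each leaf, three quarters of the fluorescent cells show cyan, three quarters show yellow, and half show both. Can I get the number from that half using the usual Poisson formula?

Cyan and yellow appear equally often in every leaf, leaving a quarter of fluorescent cells in each single-colour class. The usual formula underestimates founders when one colour establishes less often than its partner, but your matching totals show that this is not happening.

Use it as planned: λ = 4 artanh(0.5), which is about 2.2 founders per cell. Dividing by 1 − exp(−λ) gives about 2.5 per fluorescent cell. Bootstrap whole leaves for the interval, and mention in the legend that the colours were balanced.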